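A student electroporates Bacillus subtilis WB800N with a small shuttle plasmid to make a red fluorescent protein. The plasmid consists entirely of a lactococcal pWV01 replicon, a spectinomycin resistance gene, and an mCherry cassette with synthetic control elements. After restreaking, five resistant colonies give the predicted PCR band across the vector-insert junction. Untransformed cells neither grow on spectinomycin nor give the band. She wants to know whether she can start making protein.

She should accept the five clones and proceed to a small expression culture. The following questions explain why.

**Question 1. When would resistance and a PCR band be misleading in this host?**

They mislead when the vector shares substantial sequence with the chromosome. WB800N inherited a pBR322-derived plasmid at ispA, containing bla, the ColE1 origin, much of tetA, and a cat gene split by neo. Primers for bla or ColE1 should therefore give a product from the host alone. Vectors with matching DNA, such as the pHT series, can also recombine at that site, so a resistant colony may hold only the marker or an integrated cassette. With such a vector, she would need to change hosts or show free plasmid by miniprep and digestion.

**Question 2. Which detail settles the matter here?**

The plasmid's list of parts settles it. The pWV01 replicon is unrelated to ColE1, the spectinomycin marker is unrelated to the resident cat and bla genes, and the expression cassette does not come from the host. The old vector DNA is still in the chromosome, but her plasmid offers nothing substantial to pair with it. Her controls also show that both the resistance and the band arrived with the transformation. The ordinary interpretation holds.

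**Question 3. What should she do at the bench?**

She should grow two or three of the purified clones with spectinomycin and freeze a glycerol stock of each. Next, she should start small selective cultures from those stocks, along with an untransformed culture without spectinomycin. At matched growth stages, she should read red fluorescence and optical density, subtract the medium blanks, and divide fluorescence by density. She can then scale up a clone that grows well and is clearly brighter than the host, keeping selection throughout. If the signal is weak, she should begin with routine causes such as promoter strength, translation, aeration, and the time mCherry needs to mature.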